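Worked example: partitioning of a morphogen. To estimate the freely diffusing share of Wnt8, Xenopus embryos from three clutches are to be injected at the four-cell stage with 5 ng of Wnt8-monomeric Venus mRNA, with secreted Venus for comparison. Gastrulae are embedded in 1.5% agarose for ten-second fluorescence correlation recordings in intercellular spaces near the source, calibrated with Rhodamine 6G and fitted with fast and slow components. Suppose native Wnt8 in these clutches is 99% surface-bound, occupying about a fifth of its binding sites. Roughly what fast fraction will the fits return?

Let's put the native state on the board first. If we call the total binding capacity 1, bound Wnt8 is 0.2 and free Wnt8 is about 0.002. For simple binding, that gives a dissociation constant near 0.008 in the same units. The sites bind tightly, but they can hold only five times the native amount.

Now we add the injection. Would it use up that headroom? At five times native Wnt8, we calculate about 9% free. At ten times we get about 50%, at twenty times 75%, and at a hundred times 95%. Five nanograms is a very large dose, given that picograms to tens of picograms of Wnt8 mRNA can duplicate the axis, and we are recording near the source. Protein output won't scale perfectly with mRNA, but tens of times the native level or more is a reasonable rough estimate. We should therefore expect saturated sites and a free pool that we have created ourselves.

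We also need to ask what the recording counts. Correlation spectroscopy detects fluctuations, so molecules that stay bound throughout a recording mostly bleach or add background. The slow component captures only bound material that moves or exchanges on the measured timescale. That pushes the fitted fast share higher still. Rhodamine 6G calibrates the volume and secreted Venus shows what free diffusion looks like, but neither corrects these biases.

So we expect the fast component to dominate, at roughly 80 to 90% or more, far above the native 1%. The exact figure depends on expression, and it would describe an overloaded embryo. To approach native partitioning, we should titrate down to the lowest detectable dose, probably tens of picograms, check whether the fraction stops changing, and measure the immobile pool separately by photobleaching recovery or photoconversion.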